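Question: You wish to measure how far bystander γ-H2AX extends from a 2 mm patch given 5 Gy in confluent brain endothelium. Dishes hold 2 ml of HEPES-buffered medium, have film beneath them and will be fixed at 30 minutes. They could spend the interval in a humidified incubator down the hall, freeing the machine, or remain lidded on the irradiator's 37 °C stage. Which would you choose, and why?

Model answer: Both options keep the cells warm, but only the first sets the fluid moving while a message is crossing the culture. The consequence depends on how the message travels. A substance released once from a source is distributed faster by stirring. A signal regenerated along the way probably needs a high concentration beside each successive cell, so stirring can cost more through dilution than it gains through transport.

Bystander endothelial cells appear to be regenerators, using ATP release, IP3 and calcium. Carrying them down the hall can reduce damage 1.5–3 mm from the patch, making the response seem to end sooner than it would at rest. Dilution is an inferred explanation, and the effect itself has limited support, so no standard adjustment exists. Carried shams would reveal damage added by handling, but could not reveal bystander signal removed by it.

The heated stage is the better choice, because transported dishes probably underestimate the undisturbed response. Leave each dish motionless, without replacing its medium, and fix it in position. Hold shams in the same way. Set the field border at two thirds of the film's maximum intensity, calculate the percentage of positive nuclei in each distance bin, and subtract the sham percentage. Before adopting the incubator for convenience, run both options with matched shams and identical fixation times, and measure how much excess damage the journey removes.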